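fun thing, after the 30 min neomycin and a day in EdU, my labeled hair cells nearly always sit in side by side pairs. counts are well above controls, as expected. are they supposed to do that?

Yes, they are. Regenerating lateral line hair cells mostly come from a progenitor that divides once to make two hair cells, so both sisters inherit the EdU and sit side by side. With counts well above controls, that's just what normal regeneration looks like.

The sisters usually develop bundles facing opposite directions, which keeps the neuromast sensitive to flow both ways. You can see this with phalloidin at around 48 hours, but use separate larvae or an antibody to spectrin, since the copper click reaction interferes with phalloidin staining.

When counting, remember that each pair represents one final division. For the occasional singleton, check the neighboring z planes for its sister.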